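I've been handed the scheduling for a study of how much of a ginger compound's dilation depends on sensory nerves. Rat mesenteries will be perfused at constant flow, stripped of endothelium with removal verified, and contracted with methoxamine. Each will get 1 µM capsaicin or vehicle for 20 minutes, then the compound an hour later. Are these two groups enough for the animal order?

The estimate is a difference between treated and untreated tissue, which misleads if treatment also disables a second contributor. In intact mesentery, capsaicin does just that. The CGRP it releases suppresses endothelial nitric oxide, while prostanoids preserve acetylcholine relaxation, so an endothelial loss can be scored as neural.

That error requires endothelial nitric oxide to be present in the controls and lost after capsaicin. Neither of my groups has an endothelium, so it cannot contribute to their difference.

Two groups will do, with no additional beds for isolating nitric oxide. I'll randomize rats between capsaicin and time-matched vehicle, run both treatments each day, and match tone before dosing. I'll confirm desensitization as usual, count each rat as one replicate, and size the order from the pilot variance in percentage relaxation.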